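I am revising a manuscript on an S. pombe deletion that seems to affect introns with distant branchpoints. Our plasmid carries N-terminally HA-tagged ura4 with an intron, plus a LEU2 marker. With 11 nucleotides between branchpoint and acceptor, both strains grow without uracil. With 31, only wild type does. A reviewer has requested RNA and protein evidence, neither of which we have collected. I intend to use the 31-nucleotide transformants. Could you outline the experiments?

Make some constructs between 11 and 31 nucleotides before committing to that pair. Your long intron may leave wild type with just enough Ura4 to grow, which can be far too little to see. Both strains would then show mainly unspliced RNA and almost no full-length protein, making a real defect look negligible.

1. Add spacings of roughly 16, 21 and 25 nucleotides. Check that the inserts create no closer acceptor, which would be used preferentially. Avoid going down to about 6, where splicing also suffers.
2. Transform all five plasmids into both strains. Spot them with uracil, without uracil and on 5-fluoroorotic acid with uracil. Counterselection can expose mild differences when both strains grow without uracil.
3. Grow every combination with uracil while selecting for the plasmid. Run HA blots and intron-flanking RT–PCR, using DNase-treated RNA and controls without reverse transcriptase.
4. Choose the molecular reporter by its measured signal. This is the decision that matters most: wild-type product must stand well above background, and mutant product must be clearly lower. Do not reject a construct because both strains grow on it. If the 31-nucleotide version already meets those conditions, you can use it throughout.
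5. Keep the 11-nucleotide construct on every gel as a detection control, and look for truncated HA protein as evidence that intron-retaining RNA is expressed. If these controls work but both strains lack spliced product, switch to a stronger construct before interpreting the comparison.
6. Quantify spliced RNA with an exon-junction qPCR primer, especially for the longest intron. Confirm that it amplifies an intronless plasmid and discriminates against the intron-containing one. With near-perfect efficiencies, relative abundance is 2^(Ct of LEU2 − Ct of spliced ura4).

Give the reviewer the complete series, highlighting the weak reporter for growth and the best intermediate for RNA and protein.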